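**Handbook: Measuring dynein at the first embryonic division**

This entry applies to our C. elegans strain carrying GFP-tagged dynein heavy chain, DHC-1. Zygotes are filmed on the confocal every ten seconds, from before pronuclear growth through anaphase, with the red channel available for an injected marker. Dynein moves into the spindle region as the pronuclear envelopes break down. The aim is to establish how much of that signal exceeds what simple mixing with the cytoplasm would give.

1. **Use nonreactive rhodamine-labeled polyethylene glycol (PEG) as the marker.** This choice matters most. Dextran, the customary option, accumulates in the spindle region after breakdown, whereas PEG does not. Dynein peaks at only about one and a half times its initial level, so comparable marker enrichment would divide nearly all of it away. Swapping dextran sizes is unlikely to help because their timing is much alike.

2. **Select a size that intact pronuclei exclude.** The marker should enter only at breakdown. PEG is bulky for its mass, and 20–40 kDa is an estimate for a 70 kDa protein. Try 40 kDa, but do not expect it to mimic the entry rate of the much larger dynein complex.

3. **Inject the gonad and wait at least three hours.** This lets the marker reach new embryos.

4. **Test each batch alone.** The case for PEG rests on sparse evidence. Its spindle-to-cytoplasm ratio must begin low and finish near one. Change the dye or polymer if it clearly exceeds one.

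5. **Compare with free GFP in separate embryos.** This verifies the final level only, because GFP passes into intact nuclei.

6. **Align movies on marker entry and measure the spindle mean, S(t).** Mask centrosomes so that their dynein does not inflate it.

7. **Calculate N(t) = S(t)/B in each channel.** B is the embryo mean before pronuclear growth, which avoids noise from placing cytoplasmic regions. If early frames are missing, use concurrent cytoplasm for both colors.

8. **Plot both curves, then calculate E(t) = N_dynein(t)/N_PEG(t) once PEG is flat.** Earlier ratios partly reflect entry speed. Expect dynein to peak roughly two to four minutes after breakdown.

9. **Report N with E.** The division is not an established procedure, and a large gap between them means the marker needs retesting. Describe E above one as enrichment beyond passive entry. It cannot prove specific binding, given that dextran also accumulates.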